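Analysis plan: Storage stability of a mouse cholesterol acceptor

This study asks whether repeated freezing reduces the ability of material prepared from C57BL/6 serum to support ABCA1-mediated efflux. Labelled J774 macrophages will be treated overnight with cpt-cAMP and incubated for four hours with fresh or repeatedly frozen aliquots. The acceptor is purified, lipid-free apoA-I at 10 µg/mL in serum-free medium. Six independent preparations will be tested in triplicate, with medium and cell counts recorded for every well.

Choice of endpoint. Total efflux is a poor guide to ABCA1 when the acceptor is apoB-depleted mouse serum. There, mature HDL collects cholesterol mainly by other routes, and ABCA1 may account for only a tenth of the reading. These wells contain lipid-free apoA-I and no added mature HDL, so that concern does not apply. Efflux above the blank from induced cells will be read, as usual, as predominantly ABCA1-mediated.

Calculation. Each well's efflux will be expressed as 100 × medium counts / (medium + cell counts). The mean of cAMP-treated wells without acceptor will be deducted, and triplicates will be averaged.

Quality control. Each plate will carry a reference apoA-I on induced and uninduced cells. A severalfold response to cAMP will be required for the plate to be accepted. Test aliquots will be run on induced cells only.

Comparison. Fresh and frozen aliquots will be compared by a paired t test, with the preparation as the unit of replication. We will report the mean change and its 95% confidence interval, and interpret a decrease as lost ABCA1 acceptor activity.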